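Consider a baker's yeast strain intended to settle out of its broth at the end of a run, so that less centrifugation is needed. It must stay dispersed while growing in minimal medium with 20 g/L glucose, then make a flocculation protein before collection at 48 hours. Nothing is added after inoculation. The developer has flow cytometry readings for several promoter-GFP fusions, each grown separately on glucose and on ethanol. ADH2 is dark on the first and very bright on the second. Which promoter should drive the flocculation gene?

The bright cells were grown on ethanol alone, whereas the process cells will turn to ethanol only after exhausting their glucose. After this diauxic shift in minimal medium, ADH2 can give roughly thirtyfold less expression. The cause is uncertain, but limited protein synthesis may handicap a promoter that starts late.

SSA1 and HXT7 rise across the shift, peaking near two days and one day respectively. SSA1 is therefore the first candidate here, although its support is limited to sparse reporter data.

To check it, integrate all three GFP fusions at the same locus with the same terminator. Grow them in buffered process medium beside TEF1 and GFP-free controls. Sample early, every four hours around the shift, and through to collection, assaying glucose and ethanol. From mean fluorescence, forward scatter and side scatter, calculate N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), where Nref is the GFP-free value.

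Choose two promoters that are quiet early and strong late, then compare growth and settling with the real gene. Watch for premature clumping, because stress also activates SSA1.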